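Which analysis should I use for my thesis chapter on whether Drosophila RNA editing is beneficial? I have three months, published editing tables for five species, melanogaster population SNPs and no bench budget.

I'd build the chapter around comparing nonsynonymous with synonymous editing, split by conservation and editing level, and use the SNPs as supporting evidence. That fits three months and gives you something to write whichever way it falls.

Spend the first month putting the tables on one genome release, mapping orthologous positions and building a background of unedited adenosines in the same genes. Check that every site is an A on the transcribed strand, which catches most coordinate errors. Absence from a table may only mean low coverage, so use well-expressed genes and, where possible, head samples throughout.

In the second month, compare the fractions of nonsynonymous and synonymous adenosines that are edited, matching on neighboring bases and bootstrapping by gene. Fix your bins beforehand, say below 5%, 5 to 20% and above 20% editing. Benefit predicts a ratio above one that rises with level and conservation.

Your contribution is testing whether any excess merely stands in for a fitter genomic G. Keep edits that restore an ancestral amino acid, since ancestry shows only that G was once tolerated. Among strong ancestral recoding sites, compensation predicts that the excess becomes G at least at the background synonymous rate, and the rest at least at the nonsynonymous rate. Significantly fewer replacements suggest that editability itself matters. The UCSC multispecies insect alignments will give you ancestral states, but infer ancestral editing without the species being tested, because substitution erases the evidence. Such a deficit is disputed in cephalopods and may not hold in flies, so vary the species included and your rule for calling ancestral editing.

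Then give the SNPs a week, leaving three for writing. Compare A-to-G polymorphism at recoding sites with matched unedited sites. Depletion suggests that being editable matters, whereas enrichment suggests G is tolerated or preferred. First check whether the original authors removed known SNPs, because that would manufacture depletion. If they did, use sites called against matched DNA, or sites discovered in the other species.

I'd lead with the SNPs only if the tables prove incomparable and you have at least several dozen polymorphic sites, so count that overlap in week one. If synonymous edits are too scarce instead, compare how often edited and matched unedited adenosines are replaced across the phylogeny. Skip fitting a full distribution of fitness effects, since you're unlikely to have enough variants.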